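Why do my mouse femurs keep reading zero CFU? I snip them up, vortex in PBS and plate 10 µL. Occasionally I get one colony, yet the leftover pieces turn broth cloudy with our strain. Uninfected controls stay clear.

Most likely the bacteria are staying in the bone, and you're plating too little of what comes out. Vortexing barely releases cells from biofilm and bone channels. If you use 1 mL of PBS, one colony from 10 µL represents 100 CFU per femur, whereas broth can turn cloudy from a few cells.

Strip the soft tissue, weigh the femur, snip it and homogenize it in 1 mL of cold PBS. A bead beater with steel beads of about 3 mm in reinforced tubes works well. Start with three 30 to 60 second runs, with ice between, until no chunks remain. Without one, crush the bone in a sterile mortar, then bath sonicate for 5 minutes and vortex. Spread 100 to 200 µL on each of several plates, covering at least half the sample, and include tenfold dilutions in case counts jump.

The burden may also be truly low, particularly at late time points. If homogenized bones still give few colonies, plate your inoculum to confirm the dose and harvest a couple of mice at day 1 to 3 to see whether infection establishes.

Slow growth is the other possibility, so hold plates for 5 to 7 days and look for pinpoint colonies, ideally on blood agar. If the mice had antibiotics, pellet and wash the homogenate to reduce carryover.

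To sort these out in one run, snip and vortex a few infected femurs as usual, and plate both 10 µL and all the remaining liquid. Then homogenize the pieces in fresh PBS and plate that. Colonies from the remaining liquid point to volume, and many more from the pieces point to poor release. Also process an uninfected femur spiked with about 1,000 CFU to check that homogenizing isn't killing cells.

Keep putting leftover homogenate into broth. If counts stay too low, compare the proportion of culture-positive femurs, and report plate-negative, broth-positive bones as infected below the detection limit.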